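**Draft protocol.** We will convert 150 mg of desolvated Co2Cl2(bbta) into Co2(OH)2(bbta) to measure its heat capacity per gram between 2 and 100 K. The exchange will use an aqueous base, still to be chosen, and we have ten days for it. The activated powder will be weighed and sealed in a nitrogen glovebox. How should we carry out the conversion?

**Comments.** Moisture picked up during weighing is the obvious concern, but the glovebox takes care of it.

The open choice is how hard to drive the reaction. The most powerful option feels safest for reaching completion, yet beyond some point added force often creates by-products faster than it improves the product. Bacterial extracts for protein synthesis show the pattern: too much sonication lowers their activity, possibly by releasing interfering debris.

Here the powerful option is KOH, which has published precedent. It can deposit significant Co(OH)2 with the product, probably because concentrated hydroxide robs the linker of cobalt. Your curve would then be a mass-weighted average of two solids, and an anomaly from the impurity could be assigned to the framework. Labs disagree on whether this happens, so verify purity yourself. A weak base in large excess supplies enough hydroxide while keeping its concentration low.

1. Soak the powder in 150 mL of 1 M aqueous ammonia for 24 hours at room temperature.
2. Filter, and repeat twice with fresh solution.
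3. Soak in water for three days, replacing it daily, and continue if it is still basic.
4. Rinse with methanol and activate under vacuum at 160 °C for 12 hours.
5. Check residual chlorine and CHN composition, and inspect the diffraction pattern for Co(OH)2 before loading the calorimeter.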